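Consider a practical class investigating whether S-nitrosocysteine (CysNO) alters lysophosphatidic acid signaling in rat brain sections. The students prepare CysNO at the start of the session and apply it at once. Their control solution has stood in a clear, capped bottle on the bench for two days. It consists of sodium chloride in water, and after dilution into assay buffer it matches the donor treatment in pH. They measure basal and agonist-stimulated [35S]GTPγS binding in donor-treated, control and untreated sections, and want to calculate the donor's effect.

The age of a control matters when the solution began as an S-nitrosothiol. CysNO that has decomposed in light and air can suppress receptor responses broadly, probably through its breakdown products. Although this is known only qualitatively in brain sections, spent donor must be tested against untreated tissue and vehicle before it is trusted.

The class's bottle, however, holds only salt and water. It never contained a donor that could decompose, so it is an ordinary vehicle and the usual calculation applies:

Percent of control = 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal).

Each treatment supplies its own basal value, because fresh CysNO can raise binding without agonist. The vehicle should give about 100%, and a donor value reliably below it indicates inhibition.

Identifying the mechanism takes the customary further steps. The students should look for reversal with 1 mM dithiothreitol during labeling, then compare fresh S-nitrosoglutathione with nitroprusside and 8-bromo-cGMP. A reversible effect limited to S-nitrosothiols supports S-nitrosylation, though it leaves S-thiolation open.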